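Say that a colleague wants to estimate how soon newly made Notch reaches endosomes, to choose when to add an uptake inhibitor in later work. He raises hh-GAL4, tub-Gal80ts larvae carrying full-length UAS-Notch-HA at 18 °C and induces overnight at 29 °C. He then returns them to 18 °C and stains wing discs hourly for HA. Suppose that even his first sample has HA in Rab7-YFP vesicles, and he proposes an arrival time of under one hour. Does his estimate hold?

It does not, because the Notch in those vesicles could have been made at any time during the night. His clock starts long after transport began.

He can start much earlier and still have signal. Two hours at 29 °C makes tagged Notch detectable by antibody in single, well-spaced posterior cells. It then lies in puncta around the nucleus, which belong to the endoplasmic reticulum (ER) and must not be scored as endosomes.

He should first stain unshifted, two-hour and overnight siblings for HA and Calnexin99, taking stacks through the whole epithelium. With no unshifted signal and the two-hour signal in the ER, he can return pulsed larvae to 18 °C and fix at 0, 1, 2 and 4 hours, using Rab5-CFP and Rab7-YFP to identify endosomes. He should expect apical Notch at two hours and endosomal Notch by four.

The labelled cells may not be typical of their neighbours, so the estimate should be stated for those cells. He should report arrival as the interval between the last sample without endosomal overlap and the first with it, and plan the inhibitor addition ahead of that interval.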